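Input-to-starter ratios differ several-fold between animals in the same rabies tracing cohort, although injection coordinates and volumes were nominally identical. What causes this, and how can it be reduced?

The likeliest cause is variation in the starter population and how it is counted. Identical injections can yield very different starter numbers, and the ratio usually falls as starters increase, partly because they share inputs. First plot inputs against starters on log axes. If animals follow one curve with a slope below one, starter number explains much of the spread.

For animals off that curve, consider these causes in order:

- Starters are miscounted. Rabies can weaken helper expression or kill cells, inflating the ratio, while TVA-positive cells lacking G deflate it. Immunostain the tag on the G construct and count every section through the site in confocal stacks. Recount the two most extreme brains blind as a quick check.
- Starter location differs. A shift of 100 to 200 microns can recruit different layers or cell types, so map starters and compare regional input fractions. Level the skull carefully, inject at about 50 nl per minute and wait ten minutes before withdrawing.
- Spread efficiency differs. Suspect this if low ratios track surgery date, aliquot or weak G expression. Use single lots, single-use aliquots and fixed intervals, typically three weeks for helper and seven days for rabies. A single TVA and G vector reduces mismatched expression.
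- Background infection inflates local counts. Leaky TVA or unpseudotyped rabies produces tag-negative cells that pass for inputs, which matters most when starters are few. Run Cre-negative and no-G controls with matched doses and survival time, dilute the helper if it leaks, and analyse distant inputs separately. If Cre-negative labelling is only local, subtract its mean from local counts before dividing by starters.

For the next cohort, pilot two or three helper dilutions, aim for starter counts within roughly twofold, and set exclusion criteria beforehand. Interleave experimental groups across surgery days.

Some variation will remain, so report each region as a fraction of total inputs, which is usually more stable. To compare absolute input numbers, use a negative binomial model with log starter count as a covariate and the animal as the unit, since simple ratios can create false group differences.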